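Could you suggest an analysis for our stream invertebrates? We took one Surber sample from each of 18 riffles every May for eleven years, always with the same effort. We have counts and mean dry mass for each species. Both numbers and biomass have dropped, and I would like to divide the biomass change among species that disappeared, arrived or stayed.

With one sample per visit, missed species will look like departures. Measure that noise within visits, since shuffling across years puts real decline into the baseline.

Randomly divide each sample's animals into halves A and B. Partition their biomass difference, in both directions, into lost, gained and shared species. That is lag zero. Then compare years, A with A and B with B, and see how each component departs from lag zero as the gap lengthens.

Halves may understate noise for clumped animals, so check them against some duplicate field samples.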